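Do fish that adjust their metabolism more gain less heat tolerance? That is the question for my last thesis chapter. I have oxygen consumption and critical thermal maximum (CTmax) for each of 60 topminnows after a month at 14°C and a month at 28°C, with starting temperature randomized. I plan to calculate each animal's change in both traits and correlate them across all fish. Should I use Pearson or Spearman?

Either could show a trade-off created by your schedule. Fish previously acclimated and tested warm can retain about 1°C of extra CTmax, along with a lower metabolic rate, after a month in the cold. Earlier cold seems to have no matching effect. Your warm starters could therefore show both smaller CTmax changes and larger metabolic changes. Pooling them with cold starters then produces a negative correlation, despite randomization.

Here is what I would do.

1. For CTmax and logged metabolic rate, fit `trait ~ temperature * order + log(mass) + sex + (1 | fish)`, with tank effects if replicated. Don't add period, because it carries the same information as the interaction.
2. Obtain the difference between orders, with its confidence interval, at 14°C and again at 28°C. A gap confined to 14°C points to warm carryover. In that case, report mean temperature effects from the first month only.
3. Score each fish as warm minus cold for CTmax and log2(warm/cold) for mass-corrected metabolism.
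4. Correlate those scores within each order, and see whether the groups agree. This matters most for your chapter. A relationship that appears only after pooling probably reflects history.
5. Check the variance at each temperature, and model them separately if unequal. Also resist treating a correlation between change and cold CTmax as a trade-off. Even independent readings give R² = Var(cold)/[Var(cold) + Var(warm)].

Next time, start everyone cold, keep constant-temperature controls, and do respirometry before CTmax. If you need both orders, give warm starters six to eight weeks cold, checking that values level off in fresh spares with the same history.

This advice is reasoned from one killifish species, the precautions are untested, and elapsed time could contribute. Step 2 shows whether your fish have the pattern.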